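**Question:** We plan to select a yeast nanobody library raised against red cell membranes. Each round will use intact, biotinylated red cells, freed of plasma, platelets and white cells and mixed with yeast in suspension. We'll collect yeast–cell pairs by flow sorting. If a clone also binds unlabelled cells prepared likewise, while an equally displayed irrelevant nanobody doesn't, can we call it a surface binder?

**Best answer:** People will ask about binders to the labelling reagents, but your unlabelled cells dispose of that.

Inferring a binding site from joint recovery can also mislead, since material next to the target comes along and shares the credit. With libraries raised against microvessel membranes and panned on monolayers, extracellular matrix binders can dominate while easily beating an irrelevant clone. Those selections need subtraction on the cells' own matrix throughout.

For that to happen, there must be matrix to hold on to. Mature red cells make none, and your washed suspension has no coated growth surface. So yes, that result would support calling it a red cell surface binder. Go on to express the soluble nanobody and titrate it on cells as usual.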